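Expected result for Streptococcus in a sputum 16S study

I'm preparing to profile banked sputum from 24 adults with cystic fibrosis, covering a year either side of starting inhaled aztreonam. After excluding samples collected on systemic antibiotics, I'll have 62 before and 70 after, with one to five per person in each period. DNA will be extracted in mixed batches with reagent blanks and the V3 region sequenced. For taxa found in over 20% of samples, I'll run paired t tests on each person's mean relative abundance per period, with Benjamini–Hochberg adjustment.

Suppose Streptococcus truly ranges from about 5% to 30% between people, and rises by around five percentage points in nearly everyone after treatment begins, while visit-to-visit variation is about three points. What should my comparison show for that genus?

Treating repeated samples as independent would overstate your evidence, but averaging within each period leaves 24 independent pairs. Pairing removes the 5% to 30% baseline spread, and unequal sampling only makes some people's means noisier.

With two or three samples per period, individual changes should have a standard deviation of roughly three points, giving a standard error near 0.6. A five-point rise then gives a t statistic of about 8. Even one sample per period would give nearly 6.

You should therefore see a clear increase of about five percentage points in Streptococcus relative abundance, with a 95% confidence interval of roughly four to six, comfortably significant after Benjamini–Hochberg adjustment.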